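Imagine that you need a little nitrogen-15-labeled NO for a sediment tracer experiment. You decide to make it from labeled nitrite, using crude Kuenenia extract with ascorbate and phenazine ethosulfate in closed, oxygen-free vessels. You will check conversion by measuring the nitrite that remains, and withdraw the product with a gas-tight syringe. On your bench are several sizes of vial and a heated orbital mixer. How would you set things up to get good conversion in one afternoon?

This extract reduces nitrite faster under a generous headspace, and more slowly when it is shaken. Many of you will have reached for the mixer, reasoning that you want a gas and that agitation brings gas out of solution. But the enzyme has to make that gas first, and you would be slowing it down.

So pick a 20 mL vial and put just 0.3 mL of reaction in it. Make the liquid anoxic, with 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 20 µg of extract protein per mL. Add your labeled nitrite to 0.5 mM, close the vial, and set it down somewhere dark at 30 °C. Left undisturbed, it will hold its rate for four hours.

Now do the bookkeeping. Each vial contains 150 nmol of nitrite, so that is your ceiling for NO, and you should allow for incomplete conversion. If the tracer work needs more, prepare several vials alike, and let them all sit still until you draw the gas.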